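Dear student,

Providing an energy source is not the same as providing enough of everything. Stretch an isolated mouse muscle in a simple glucose and amino acid bath, and protein synthesis shows no detectable increase. Use complete medium and it rises, possibly because more nutrients are available. A modest bath can make capable tissue look unresponsive.

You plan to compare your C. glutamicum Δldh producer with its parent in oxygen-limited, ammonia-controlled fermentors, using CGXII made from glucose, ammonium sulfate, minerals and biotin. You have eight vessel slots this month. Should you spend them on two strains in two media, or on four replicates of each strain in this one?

One economical recipe cannot separate what cells are unable to do from what they lack the supplies to do, however often you repeat it. Your CGXII stands where the bath stood, and could reproducibly make a good mutant look crippled by redox imbalance.

Choose two media, but make the change a specific one. Urea can restore a Δldh strain's roughly halved growth to about its parent's, though the mechanism remains unproven. Run duplicates with and without 5 g/L, filter-sterilised, keeping the ammonium sulfate and having acid ready for an early pH rise. Judge promise by product per dry biomass, check absolute titre, and settle the choice in fed-batch with growth restored.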